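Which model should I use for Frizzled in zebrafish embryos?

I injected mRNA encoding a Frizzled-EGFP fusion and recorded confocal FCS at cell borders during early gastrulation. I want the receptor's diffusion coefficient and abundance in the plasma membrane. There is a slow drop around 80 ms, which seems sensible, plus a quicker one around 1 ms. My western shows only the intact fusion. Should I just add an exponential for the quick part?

**Accepted answer:** An exponential presumes blinking, but intact Frizzled on intracellular membranes also passes through your focus and could cause that drop. You would then overestimate surface abundance, despite the clean western.

Add a fast 3D diffusion component to your slow 2D one, and multiply their sum by a photophysics term initialized around 5–10 µs. This interpretation comes from cultured cells, so verify it in a few embryos by repeating recordings at twice the pinhole diameter. A lengthened fast time supports diffusion, while an unaffected one justifies your exponential.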